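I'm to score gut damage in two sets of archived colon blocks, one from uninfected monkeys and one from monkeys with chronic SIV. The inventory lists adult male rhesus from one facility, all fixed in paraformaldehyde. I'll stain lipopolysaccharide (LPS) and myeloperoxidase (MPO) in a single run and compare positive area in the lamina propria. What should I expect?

I'll be inferring damage from a stain that also reflects resident cells and what they retain. If one group naturally has more of those, it will look sicker than it is. That is the trouble with healthy African green monkeys, whose intact colons can stain as heavily as those of some infected rhesus.

For that to mislead me, my sets would need different natural baselines. But both are rhesus from the same facility, and within rhesus, rises in these markers are useful signs of damage.

I expect virtually no MPO-positive cells in the uninfected set, and more of both markers in the infected set. I'll average 9–12 fields per animal at 200× and read an increase as damage in the ordinary way.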